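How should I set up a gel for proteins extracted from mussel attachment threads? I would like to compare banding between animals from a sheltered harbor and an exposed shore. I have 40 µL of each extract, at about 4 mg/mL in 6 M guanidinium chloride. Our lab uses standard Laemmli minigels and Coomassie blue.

You can probably load them after simple dilution. Guanidinium throws SDS out of solution and upsets stacking, so a routine run may look poor. However, enough protein seems to enter the gel early that you can wash the deposit away and still get bands.

1. Add 40 µL of water to each tube, giving 3 M guanidinium throughout. Matching the salt keeps adjacent lanes even.
2. Add 20 µL of 5× Laemmli buffer, boil, and immediately load equal amounts. Your protein is now about 1.6 mg/mL.
3. Start at 80 V and watch for two signs: solid material in the wells and the blue front within the stacking gel. Wait for both, or you may rinse out your protein.
4. Turn the supply off, flush each well, and refill the gel compartment with fresh running buffer.
5. Finish and stain as you normally would.

This has had little validation, so run a familiar protein mix with and without guanidinium, several lanes apart. For distorted lanes, recheck the salt and load less volume. For faint ones, check the input and flush slightly later. Use ethanol precipitation if trouble persists.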